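A weak average effect might persuade you that a neuronal receptor hardly matters. Yet when the mouse line Htr3A-Cre is used to delete NMDA receptors, many cells marked as targeted still carry receptor currents, for unknown reasons. In general, a small effect can reflect an unfinished removal as easily as an unimportant target.

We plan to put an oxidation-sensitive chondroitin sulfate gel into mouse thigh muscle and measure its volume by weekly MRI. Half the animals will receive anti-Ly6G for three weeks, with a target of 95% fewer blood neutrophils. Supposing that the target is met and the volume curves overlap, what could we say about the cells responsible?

A low blood count marks a mouse as treated, much as the label marks a neuron, without proving that function is gone. Neutrophils lingering in the gel could keep the curves together and be mistaken for bystanders. Subcutaneous hyaluronic acid gives reason to check: it degrades despite depletion, probably through the few cells left, but persists when phagocytes cannot make their oxidants.

Overlapping curves would therefore not show that other cells degrade our gel. Handle them as follows.

1. Report that circulating neutrophil depletion had no appreciable effect and that their role is unresolved.
2. Measure the fraction remaining in early and mid-course explants, using intracellular Ly6G staining.
3. Test oxidant dependence in gp91phox-deficient mice and matched controls.
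4. Irradiate normal hosts, transplant stem cells, and check whether shrinkage is postponed until neutrophils reappear.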